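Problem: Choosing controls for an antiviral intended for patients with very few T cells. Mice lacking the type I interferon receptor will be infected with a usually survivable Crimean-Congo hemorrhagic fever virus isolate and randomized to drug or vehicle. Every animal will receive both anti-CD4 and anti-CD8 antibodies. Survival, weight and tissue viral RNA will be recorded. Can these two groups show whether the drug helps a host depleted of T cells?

A hasty report might take good survival on vehicle to mean that T cells are dispensable. In this model, losing both subsets can be less deadly than losing either one. Labs differ on that pattern, so anyone judging the role of T cells should check it with single depletions.

Your question, however, concerns the drug. Both groups have the same depletion, and the effect of removing just one subset cannot change their comparison. Confirm that the cells are gone, and run drug against vehicle as planned.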